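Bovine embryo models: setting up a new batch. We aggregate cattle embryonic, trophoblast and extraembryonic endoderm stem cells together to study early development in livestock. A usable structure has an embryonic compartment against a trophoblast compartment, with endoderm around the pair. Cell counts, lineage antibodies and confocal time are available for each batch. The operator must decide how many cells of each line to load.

1. Photograph mixed doublets after one hour and rank their contact angles. A wider angle suggests a stronger bond, which tells you which line is likely to win the embryonic surface.
2. If endoderm outbinds trophoblast there, limit the endoderm. Loading extra to guarantee a coat can seal off the embryonic cluster before trophoblast attaches, even though no adhesion has changed.
3. Fix the inputs at six embryonic and fourteen trophoblast cells, and vary endoderm from three to ten. These numbers are borrowed from mouse, where about five permits contact and about ten risks exclusion. That guidance is tentative and labs report mixed outcomes, so verify it in cattle cells.
4. Stain every lineage on day 1. Accept incomplete coverage, but treat a fully wrapped embryonic cluster as a warning, since cells may soon be too immobile to rearrange.
5. On day 3, select a dose giving direct embryonic–trophoblast contact within a shared coat. Coat continuity alone would also pass the failures.
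6. Retitrate whenever embryonic cell number or size changes, because the available surface changes too.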